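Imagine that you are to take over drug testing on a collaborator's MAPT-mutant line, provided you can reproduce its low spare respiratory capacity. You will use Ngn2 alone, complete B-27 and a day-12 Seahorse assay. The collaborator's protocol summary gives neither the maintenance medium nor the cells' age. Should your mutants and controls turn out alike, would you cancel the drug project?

**1. Why might the two labs disagree?**

Medium and age are worth suspecting, so ask for both. Presenilin-mutant neurons show no day-12 deficit in antioxidant-rich medium. A B-27 minus antioxidants recipe reveals one by day 20, or by day 12 with miR-9/9* and miR-124. My own view is that antioxidants relieve the stress that distinguishes the mutants. Even for presenilin, the outcome is not the same in every lab, and for MAPT it is a possibility to test.

**2. How would you test it?**

On day 5, stop doxycycline and divide both genotypes between your medium and Neurobasal Plus with 2% B-27 minus antioxidants. Supplement the latter with 1% CultureOne, 1% GlutaMAX, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP, 0.5 µg/mL laminin-511 E8 and 20 ng/mL each of BDNF and GDNF. Refeed every three days. At days 12 and 20, count cells and compute maximal over basal respiration after removing the non-mitochondrial rate from each.

**3. What happens to the drug project?**

Do not cancel it on one day-12 result. Run the comparison, and if the recipe yields a repeatable, clearer deficit alongside healthy controls, test the drugs in that medium.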